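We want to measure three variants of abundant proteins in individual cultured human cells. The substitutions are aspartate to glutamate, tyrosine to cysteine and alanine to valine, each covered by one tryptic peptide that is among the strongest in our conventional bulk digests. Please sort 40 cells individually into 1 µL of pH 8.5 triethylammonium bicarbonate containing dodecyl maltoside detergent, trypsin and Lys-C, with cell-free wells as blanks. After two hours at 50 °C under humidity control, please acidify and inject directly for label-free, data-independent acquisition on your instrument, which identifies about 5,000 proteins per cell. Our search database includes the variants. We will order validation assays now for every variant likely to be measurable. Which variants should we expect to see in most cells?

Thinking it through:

Strong bulk signals from abundant proteins are a good starting point. At a depth of 5,000 proteins per cell, such peptides should sit well above the detection limit, even allowing for variation between cells. Surface losses matter more at this scale, but the detergent and direct injection limit them. Two hours with trypsin and Lys-C should also be adequate, and none of your substitutions adds or removes a cleavage site.

Confusion with the normal peptides is another possibility. Aspartate to glutamate adds 14 daltons and alanine to valine adds 28, so each could share an isolation window and some fragments with its counterpart. Strong precursors, retention times and fragments spanning the substitution should nevertheless separate them.

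The bulk evidence transfers only if both preparations produce the same molecule, however. Conventional digests are normally reduced and alkylated, so your tyrosine-to-cysteine peptide was presumably measured with its thiol capped. The single-cell mixture has neither step. Although most cytoplasmic cysteines start out reduced, diluting a cell of a few picolitres into one microlitre takes its glutathione from millimolar to roughly ten nanomolar. Dissolved oxygen remains near 200 micromolar. At pH 8.5, about half of a typical cysteine is reactive thiolate, and two hours at 50 °C gives trace metals and oxidants time to convert it into oxidised forms and adducts. With so little peptide present, even tiny amounts of reactive impurities are in excess. The signal risks being split among several masses, and a search assuming alkylated cysteine would miss even the surviving free form. Including the variant in your database does not solve that, and changing the search cannot restore chemically lost signal.

I would expect the aspartate-to-glutamate and alanine-to-valine variants in most cells, with good confidence, so order those two assays now. The tyrosine-to-cysteine variant will probably be sporadic or absent under this preparation, though labs report mixed results on losing cysteine peptides from unreduced single-cell digests. Hold off on that assay, and do not take a missing signal to mean that a cell lacks the variant.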